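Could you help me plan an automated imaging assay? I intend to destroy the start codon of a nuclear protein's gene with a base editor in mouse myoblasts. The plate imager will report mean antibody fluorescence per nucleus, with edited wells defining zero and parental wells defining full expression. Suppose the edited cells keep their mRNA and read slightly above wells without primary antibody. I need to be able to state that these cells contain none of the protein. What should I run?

The usual approach scales each plate to its knockout wells, which erases any protein those wells contain. A start-codon edit leaves the downstream coding sequence intact, and surviving mRNA can yield a little protein. This is known for Ki-67 in mouse intestine and fibroblasts. For your gene it is a risk to test, with no particular level assumed.

1. Confirm the mRNA level by qRT-PCR, and choose an antibody against an epitope downstream of the edit.
2. Stop using edited wells as zero. Subtract only independently measured background. Wells without primary antibody miss its cross-reactions, so your small excess is unresolved. A negative discovery mass spectrometry run would not resolve it.
3. Give edited and parental cells two independent siRNAs and a control siRNA. Confirm knockdown, allow for protein turnover and image identically. A drop with both siRNAs indicates residual protein. Signal that persists while parental staining clears is probably background. Poor knockdown is inconclusive.
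4. If the signal drops or stays unresolved, build an independent null. One workable recipe uses two TALEN pairs, cutting at the start codon and just past the stop codon, plus a GFP knock-in construct with homology arms. Enrich with a co-transfected hygromycin-resistance reporter of nuclease activity and screen about a hundred clones. Keep your antibody out of the GFP channel.
5. Verify that the null lacks transcript and protein, and examine the locus, since an apparent deletion can be a rearrangement. Inspect overexposed images of the normally brightest cells.
6. Stain all three lines on one plate. Using edited (M), null (N) and parental (W) intensities within the linear range, take (M − N)/(W − N) as a first estimate of the residual fraction.

If the edited cells match the null, call their signal background. If they exceed it, describe them as depleted and use the null wherever you need complete absence.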